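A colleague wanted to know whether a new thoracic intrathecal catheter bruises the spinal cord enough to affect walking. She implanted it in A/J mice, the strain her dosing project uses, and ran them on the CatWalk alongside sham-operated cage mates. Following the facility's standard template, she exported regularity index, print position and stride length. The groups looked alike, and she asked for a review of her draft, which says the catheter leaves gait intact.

That conclusion is premature. Even intact A/J mice have short strides, abnormal print positions and regularity around 50%, which can conceal mild cord damage. Export girdle support as the main outcome, meaning the percentage of analyzed time spent on the two forepaws alone or the two hindpaws alone. Add four-paw support as secondary. Average at least three continuous crossings per animal and compare with the shams, two-sided, accounting for speed. This advice extrapolates from limited contusion evidence, so check Basso open-field scores before clearing the catheter.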